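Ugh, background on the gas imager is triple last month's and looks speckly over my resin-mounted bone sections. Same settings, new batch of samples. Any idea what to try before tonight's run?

I'd suspect the surfaces of the new sections first. Resin and bone are insulators, and dust, open pores or raised edges can cause tiny discharges that look like speckle. Pores matter mainly in sections thicker than about 100 µm, so measure this batch. Next likeliest is moisture or undercured resin contaminating the gas, followed by a leak or a dirty detector.

The quickest way to separate these is a 30 to 60 minute run with a new section, one of last month's and a clean glass slide, plus a blank of the new resin if you have one. Speckle confined to the new batch points to preparation. If everything is noisy, remove the new sections, purge and repeat. Recovery suggests they were outgassing, while continued noise implicates the instrument. Look at the speckles' event times in your last long run too. Long-lived activity is steady and dust or electronic discharges usually fade, while air pockets tend to rise for hours and then plateau, so a short test can miss them.

For a surface problem, inspect under low-angle light, repolish rough faces (thinning below 100 µm if you can), remove burrs, rinse briefly with isopropanol if your resin and label tolerate it, and blow dry with nitrogen. Make sure each section sits flush. If later analyses allow, apply about 20 nm of carbon and connect it to the holder with copper tape, trying one section first.

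If the mounts are damp, give them a few hours in a desiccator or at 35 to 40 °C, as stronger heat can crack bone. Tacky or smelly resin needs a full cure, so leave those out tonight. For an instrument problem, check the seals, gas flow and whether the cylinder was changed, clean the holder and double your usual purge.

Counts that are steady from the start, follow the bone and spare the resin could be real activity, especially if you're counting betas and this batch is thicker. A phosphor screen exposure would check that independently.

If it's still noisy by evening, use the night for the old, new and blank comparison and save the raw events. Keep the gain and threshold unchanged so you can still compare with last month.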